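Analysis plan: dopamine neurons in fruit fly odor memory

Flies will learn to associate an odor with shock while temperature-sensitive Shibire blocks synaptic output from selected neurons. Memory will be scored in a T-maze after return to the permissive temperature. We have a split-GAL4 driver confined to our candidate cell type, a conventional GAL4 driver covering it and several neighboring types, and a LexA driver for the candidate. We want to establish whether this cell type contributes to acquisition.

Both GAL4 drivers will be tested. Normal memory with the split driver would not exclude the candidate, because neighboring neurons might substitute for it.

If only the wider driver impairs memory, the primary comparison will be that driver with and without the candidate spared. We will use LexA to express GAL80 in the candidate, repressing Shibire expression there while the remaining cells stay blocked.

For each genotype, the deficit is the memory score after permissive training minus the score after restrictive training. Recovery is the wide driver's deficit minus the spared genotype's deficit, tested as a genotype-by-temperature interaction.

Interpretation requires normal permissive learning, intact odor and shock responses, and heated parental controls. Reporter imaging must show that GAL80 removes expression only from the intended cells.

Recovery will be reported as evidence that the candidate participates in a required circuit. It will not distinguish compensation from weak split-driver expression. This reasoning is borrowed from limited evidence in worm olfactory learning, so redundancy in these flies remains a hypothesis for the comparison to examine.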